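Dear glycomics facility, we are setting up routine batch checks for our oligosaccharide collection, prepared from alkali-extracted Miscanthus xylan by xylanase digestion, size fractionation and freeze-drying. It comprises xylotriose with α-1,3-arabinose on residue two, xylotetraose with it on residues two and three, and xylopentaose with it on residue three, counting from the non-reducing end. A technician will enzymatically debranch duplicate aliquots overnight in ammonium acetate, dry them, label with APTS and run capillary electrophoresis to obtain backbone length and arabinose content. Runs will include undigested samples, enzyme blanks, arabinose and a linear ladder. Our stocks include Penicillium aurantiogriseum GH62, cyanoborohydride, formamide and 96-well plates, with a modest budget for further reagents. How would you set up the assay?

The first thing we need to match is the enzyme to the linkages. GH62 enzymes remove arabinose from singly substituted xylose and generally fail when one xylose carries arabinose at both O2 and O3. None of ours is doubly substituted, but can the enzyme reach each linkage? GH62 holds several backbone residues in a cleft, so the neighbouring xyloses matter too. They are bare in the triose and pentaose, whereas each arabinose in the tetraose has another next door. If each obstructs removal of the other, digestion never starts, and overnight incubation may not help. We would see an unshifted peak and little free arabinose, and could reject a good batch. Evidence on such crowding is mixed, so we need to check our own enzyme.

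We should buy a GH51, whose pocket mainly recognises the arabinose itself, and digest separate aliquots with each enzyme overnight in about 20 millimolar ammonium acetate, pH 5.5, before drying and labelling as planned. The triose and pentaose will show that both enzymes are active, so cleavage of the tetraose by GH51 alone would point to crowding. Before routine use, we confirm that GH51 gives the three linear backbones with one, two and one arabinoses respectively.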